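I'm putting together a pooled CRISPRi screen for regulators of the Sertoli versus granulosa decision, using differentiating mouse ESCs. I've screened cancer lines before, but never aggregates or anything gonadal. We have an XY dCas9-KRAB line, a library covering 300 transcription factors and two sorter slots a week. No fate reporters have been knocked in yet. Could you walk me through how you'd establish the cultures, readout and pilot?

First get both fates appearing reliably. Make epiblast-like cells (activin A and bFGF, 42 hours), aggregate with CHIR and low BMP4, then add retinoic acid. Ovarian fate dominates even in XY cells, so inhibit WNT from day 4 with 20 µM IWR-1, keeping 20 ng/mL BMP4 and 2 ng/mL FGF9. Lower doses are unproven, so confirm Sertoli induction there, then titrate down for a mixture.

I'd skip knock-ins initially and sort fixed cells around day 8 for SOX9 versus FOXL2 within GATA4-positive cells, validating on E13.5 gonads. Check that gate with AMH and PAX8, since PAX8-positive supporting-like cells also express SOX9. Fixation lets you bank samples for your slots. Build reporters if staining separates poorly.

Pilot about 30 guides, including Sox9, Sry, Foxl2, Ctnnb1 and non-targeting controls, at MOI 0.3. Confirm knockdown late, since dCas9-KRAB can silence. Scale up once controls separate, with three replicates, 500 gated cells per guide and many pooled aggregates. Sequence unsorted cells too, to flag differentiation defects.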